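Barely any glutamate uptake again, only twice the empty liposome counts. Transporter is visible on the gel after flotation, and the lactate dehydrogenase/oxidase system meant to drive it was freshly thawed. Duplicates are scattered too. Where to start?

My first suspect is the driving force, since a band after flotation shows only that the transporter is associated with lipid. Bypass the enzymes by diluting vesicles loaded with 100 mM potassium acetate 50-fold into potassium-free, acetate-free buffer with 1 µM valinomycin and labelled glutamate. Include sodium if your transporter needs it. Good uptake points to the first cause below.

1. The redox chain may not be energising them. Check lactate-dependent oxygen consumption, confirm that quinone is present, and aerate. Also check polarity, because uptake needs a negative, alkaline interior.
2. The vesicles may leak. If an imposed pH gradient collapses within a minute or so, remove residual detergent with fresh Bio-Beads or use less protein.
3. Filtration may be losing signal, which would also explain the scatter. Use prewetted 0.22 µm nitrocellulose, gentle vacuum and two quick, ice-cold, isotonic washes. Run triplicates with a zero-time blank.
4. The transporter may be inactive. If tight vesicles fail with the imposed gradient, reconstitute a fresh preparation in E. coli lipids with less time in detergent.

Sample at 15 seconds and at 1, 2 and 5 minutes, since a single late point can miss transient uptake. If the imposed gradient works, you can use it for initial rates while you fix the enzymes.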